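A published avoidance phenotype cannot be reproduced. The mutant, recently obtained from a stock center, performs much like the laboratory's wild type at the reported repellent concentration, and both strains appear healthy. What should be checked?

Check the assay's sensitivity and the strain's genotype first. A single concentration can hide a real difference if both strains respond near the maximum or minimum, and effective doses vary between laboratories. Make fresh repellent and test a twofold series on either side of the published dose, with buffer alone and a known defective strain, such as osm-9 for many ASH stimuli. Score about 30 animals per condition, blind, on three days. If the defective control also looks normal, fix the assay first.

Meanwhile, confirm that the allele is the one in the paper and verify it by PCR or sequencing in several individual animals, since stocks can be mislabelled or mixed. Rederive a homozygous line or reorder if necessary.

If both checks pass, ask the authors for their bench protocol. Food during the assay and time off food matter especially, followed by age, temperature, plate dryness and scoring window. A mutant lacking a signalling inhibitor such as an RGS protein may pass from defective to hypersensitive while off food, so in that case compare it with wild type at 10, 30, 45 and 60 minutes. Grow both strains together without starvation for about three generations, as shipped worms often arrive starved. Record latency too, because a yes-or-no score can miss a slow response.

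Finally, request the authors' mutant and wild type and test all four side by side. That reveals whether your wild type has drifted or the mutant stocks differ. If only their mutant shows the phenotype, suspect a background mutation in one stock, and settle it with outcrossing, an independent allele or rescue.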